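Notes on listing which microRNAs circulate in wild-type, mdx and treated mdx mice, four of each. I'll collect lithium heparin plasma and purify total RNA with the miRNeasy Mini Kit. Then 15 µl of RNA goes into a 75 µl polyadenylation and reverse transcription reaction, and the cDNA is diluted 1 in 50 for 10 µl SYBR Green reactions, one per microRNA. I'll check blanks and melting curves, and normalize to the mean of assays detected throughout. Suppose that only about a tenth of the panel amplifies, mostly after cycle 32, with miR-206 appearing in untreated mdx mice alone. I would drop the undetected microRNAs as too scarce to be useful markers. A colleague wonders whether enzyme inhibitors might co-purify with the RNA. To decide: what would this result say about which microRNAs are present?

Inhibitor carryover matters here because of the anticoagulant. Most plasma inhibitors are removed by phenol extraction and silica washing, but heparin is a polyanion that co-purifies with RNA and strongly inhibits reverse transcriptase and DNA polymerase. The eluate makes up a fifth of the polyadenylation and reverse transcription reaction. Diluting fiftyfold afterwards may relieve PCR inhibition, but cannot recover cDNA that was never made.

A delay of roughly five cycles would push many ordinary plasma microRNAs below detection, and heparin can readily cause that. Low input and dilution may contribute, but abundant species such as miR-16 and miR-451 should still appear well before cycle 32. Blanks and melting curves cannot reveal inhibition, and normalization cannot restore missing signals.

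The result would therefore most likely reflect heparin inhibition and say little about which microRNAs are absent or scarce. miR-206 is probably elevated in untreated mdx mice, but its non-detection elsewhere establishes neither absence nor the size of a treatment effect. No candidates should be dropped. The panel should be repeated with serum or EDTA plasma, or after treating the existing RNA with heparinase I. A synthetic RNA spiked into treated eluate, untreated eluate and water before reverse transcription would confirm the inhibition and its removal.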